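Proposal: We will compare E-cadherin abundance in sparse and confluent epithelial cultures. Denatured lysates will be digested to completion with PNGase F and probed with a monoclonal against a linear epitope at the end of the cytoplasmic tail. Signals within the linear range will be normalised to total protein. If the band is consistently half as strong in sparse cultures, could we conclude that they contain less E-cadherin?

Review: A single detector will measure a chemically processed target, so I asked whether processing could hide some of it. That requires a change at or near the place being recognised. PNGase F can eliminate a signal when an epitope straddles an occupied glycosylation site, even if the antibody needs no sugar, perhaps because it leaves aspartate in place of asparagine. Differences in site occupancy could then masquerade as differences in abundance.

This antibody, however, binds the end of the cytoplasmic tail. E-cadherin's N-glycans lie on its extracellular portion, far away along the chain, so digestion leaves the epitope unchanged in both conditions. The weaker band would support the ordinary conclusion that sparse cultures contain less E-cadherin per unit of total protein. I recommend running the comparison as written.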